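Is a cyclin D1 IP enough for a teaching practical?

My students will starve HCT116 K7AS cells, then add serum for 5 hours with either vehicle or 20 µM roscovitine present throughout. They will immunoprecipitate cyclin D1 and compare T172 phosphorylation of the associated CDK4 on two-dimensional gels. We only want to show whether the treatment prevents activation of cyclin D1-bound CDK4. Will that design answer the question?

Best answer: Yes, it will. The occasion for distrusting a lone cyclin D1 IP in these cells is palbociclib treatment. With that drug, T172 phosphorylation and kinase activity persist in the cyclin D1 IP while dropping in a p21 IP, a repeatable pattern on blots, though nobody should attach a number to it. Someone using palbociclib would need both IPs and a lysate phospho-pRb blot to avoid mistaking a working drug for a failed one.

Your only inhibitor is roscovitine. At 20 µM throughout stimulation, it makes cyclin-bound CDK4 lose T172 phosphorylation in HCT116 cells, so the change appears in exactly the material your students will collect. Roscovitine alone does fail in p21-null HCT116, but your line has p21.

Have them start from equal amounts of protein, confirm that CDK4 came down in both samples, and compare the phosphorylated form with total recovered CDK4. Go ahead with the single IP, and read loss of that form relative to vehicle as reduced activation of cyclin D1-bound CDK4.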